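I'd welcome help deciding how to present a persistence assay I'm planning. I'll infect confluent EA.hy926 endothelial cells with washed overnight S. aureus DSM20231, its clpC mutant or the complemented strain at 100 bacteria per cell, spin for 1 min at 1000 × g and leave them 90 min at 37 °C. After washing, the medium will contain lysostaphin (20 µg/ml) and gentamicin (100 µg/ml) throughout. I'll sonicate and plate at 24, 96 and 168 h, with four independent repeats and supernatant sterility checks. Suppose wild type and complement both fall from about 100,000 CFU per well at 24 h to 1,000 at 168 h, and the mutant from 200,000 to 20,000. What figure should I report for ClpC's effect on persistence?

If I imagine reporting the wrong number despite sterile supernatants and good complementation, my first suspect is unequal uptake, which neither control would reveal. The mutant is already twofold ahead at 24 h, so the twentyfold gap at 168 h includes a head start from entry, early growth or early survival. Dividing each strain by its own 24 h count removes that. To explain what remains, merely doubling the load would have to improve fractional survival tenfold, which I find unlikely.

I also wonder about host cells dying or detaching, since their bacteria would be killed and the supernatant would still look sterile. Explaining the whole effect would take roughly tenfold greater loss of infected cells with wild type. I have no reason to expect that, though I'd count the remaining cells at harvest.

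So I'd report tenfold greater persistence of the clpC mutant between 24 and 168 h: 10% of its CFU remained, against 1% for wild type and complement, under continuous antibiotic cover. I'd calculate that ratio within each repeat, give its geometric mean and confidence interval, and show the raw curves, noting the twofold difference at 24 h separately.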